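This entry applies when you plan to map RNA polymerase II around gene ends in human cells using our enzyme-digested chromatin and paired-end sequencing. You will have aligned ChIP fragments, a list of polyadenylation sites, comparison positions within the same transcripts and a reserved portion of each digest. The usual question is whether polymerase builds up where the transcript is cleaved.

Every ChIP profile inherits the unevenness of its starting chromatin. Input is known to dip at polyadenylation sites, but the pattern may vary with preparation, so measure it in our digests.

1. Sequence the reserved digest as input, matching the ChIP protocol and depth, because sparse or mismatched input cannot settle the question.
2. Remove duplicates and count each read pair once, so that both libraries measure fragments.
3. Plot ChIP and input separately at gene ends and comparison positions. Comparing ChIP alone confuses polymerase with DNA supply, while a ratio alone hides which curve moved.
4. Divide ChIP counts by input counts in each bin, and compare the two sets of positions, to account for starting representation.
5. Suspect false enrichment if ChIP stays flat while input dips, since a shrinking denominator raises the ratio. If both curves move equally, report no detectable enrichment beyond input.
6. If ChIP rises more than input, remember that immunoprecipitation can add its own bias. Claim a buildup only after an independent assay, such as sense-strand GRO-seq, confirms it.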